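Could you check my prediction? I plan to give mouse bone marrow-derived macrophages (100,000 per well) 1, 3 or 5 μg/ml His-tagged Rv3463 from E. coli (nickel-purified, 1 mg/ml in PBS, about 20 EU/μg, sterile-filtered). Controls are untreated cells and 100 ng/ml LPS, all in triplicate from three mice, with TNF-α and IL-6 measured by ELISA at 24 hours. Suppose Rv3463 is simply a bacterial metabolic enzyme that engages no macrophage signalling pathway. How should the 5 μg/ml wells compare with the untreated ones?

Protein made in E. coli is released into a lysate full of outer-membrane lipopolysaccharide. Some of that LPS follows it through a nickel column, and it passes straight through a sterilising filter. Macrophages detect it through TLR4, and bone marrow-derived cells typically begin making TNF-α and IL-6 at roughly 0.1 to 1 ng/ml.

So let me work out how much you would be adding. At 20 EU/μg, 5 μg/ml of protein brings 100 EU/ml. Using the rough conversion of 10 EU per nanogram, that is about 10 ng/ml LPS, and your lower doses carry about 2 and 6 ng/ml. Potency varies between preparations, but even if I am severalfold too high, the top dose is well within the stimulating range. It is a tenth of your positive control, but the response is usually flattening by then, so it could give much more than a tenth of the signal.

That means the 5 μg/ml wells should show far more TNF-α and IL-6 than untreated wells, possibly approaching the LPS control, even if Rv3463 does nothing at all. You could also see a convincing dose response that repeats in all three mice, because the contaminant rises with the protein. Neither of your controls separates that from real activity.

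I would remove the endotoxin first, using Triton X-114 phase separation with detergent cleanup or a polymyxin resin, and then measure it again. Aim for about 0.01 EU/μg or less, which gives at most 0.05 EU/ml at your top dose. Include LPS matched to whatever remains, and test the protein with polymyxin B and after proteinase K digestion plus boiling, treating LPS the same way in parallel. If Rv3463 really is inert, the cleaned preparation should leave both cytokines at untreated levels.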